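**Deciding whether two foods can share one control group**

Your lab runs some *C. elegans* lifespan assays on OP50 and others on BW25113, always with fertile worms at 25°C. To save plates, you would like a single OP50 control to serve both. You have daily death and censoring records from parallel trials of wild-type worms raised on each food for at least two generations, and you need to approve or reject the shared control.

The usual approach is to approve it if a logrank test is nonsignificant, but that test can miss a difference of around two days in mean lifespan. These diets mainly affect deaths before roughly day 10, and later deaths dilute or cancel the signal. A shared control would then pass off a food effect as a treatment effect.

**Remedy:** Compare the foods with the early-weighted generalized Wilcoxon test, using `survdiff(Surv(day, dead) ~ food + strata(trial), data = controls, rho = 1)`. Report logrank (`rho = 0`) too. If you have already seen the logrank result, label Wilcoxon post hoc and prespecify it for a confirming trial.

Next, estimate the difference in Kaplan-Meier means with its confidence interval, and record each age at 75% mortality. Plot daily mortality on a log scale to see whether an early gap recurs across trials.

**Decision:** Share the control only if the whole interval lies within a margin you chose beforehand as negligible and no early gap recurs. A large p-value or a hazard ratio near one cannot provide that assurance. Otherwise, keep food-matched controls.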